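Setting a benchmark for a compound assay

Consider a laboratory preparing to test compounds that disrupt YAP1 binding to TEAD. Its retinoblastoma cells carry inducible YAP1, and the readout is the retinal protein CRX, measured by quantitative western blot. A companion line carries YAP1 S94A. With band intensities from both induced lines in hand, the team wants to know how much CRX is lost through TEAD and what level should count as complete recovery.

Although S94A seems a natural stand-in for a perfect inhibitor, a protein that has lost one partner can still act through others. TEAD-binding-defective forms of YAP1 and WWTR1 can increase large T protein in virus-positive Merkel cell carcinoma, opposite to the wild-type effect. That behavior is unexplained and documented mainly in one line, so it is a reason to check retinal cells without predicting their response.

Suppose that a neutral control reads 100, wild-type 50 and the mutant 150. The mutant baseline turns a twofold loss into a threefold one, and a compound that restores the signal to 100 scores only half recovery.

To set the benchmark, add a line expressing GFP from the same inducible vector. Blot induced and uninduced cultures of every line within the linear range, and normalize for loading. Calculate each line's log2(induced/uninduced), subtract the GFP value, and test wild-type and mutant separately with two-sided tests. A fall confined to wild-type supports TEAD dependence. Define complete recovery as a return to the GFP response, and report any mutant-driven rise as a separate activity.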